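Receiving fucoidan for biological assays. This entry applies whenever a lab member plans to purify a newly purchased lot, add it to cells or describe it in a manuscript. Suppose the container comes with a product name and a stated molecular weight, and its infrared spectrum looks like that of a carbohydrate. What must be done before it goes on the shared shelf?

1. Hold any uncharacterized lot, because a plausible size and carbohydrate bands can come from powder whose only detectable sugar is mannitol.
2. Reject powder lacking the infrared band at 1210–1260 cm⁻¹, since fucoidan is sulfated.
3. Hydrolyze 10 mg (2 M trifluoroacetic acid, 120 °C, 2 hours), dry, redissolve and run HPAEC-PAD with standards including mannitol, because glucose-rich products also show that band.
4. Measure carbon and sulfur by combustion, because 2.25 × (%S/%C) estimates sulfates per sugar.
5. Shelve the lot as fucoidan only if fucose is a major sugar and sulfate is substantial. Otherwise, replace or relabel it.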